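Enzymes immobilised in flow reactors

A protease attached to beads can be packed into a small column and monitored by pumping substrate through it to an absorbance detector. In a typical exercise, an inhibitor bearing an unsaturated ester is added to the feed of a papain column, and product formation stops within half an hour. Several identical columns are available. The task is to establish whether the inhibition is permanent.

Most people would flush the column once the signal bottoms out. Yet a mild electrophile can silence an enzyme hours before bonding permanently, so early flushing can make an inactivator look reversible. Instead, expose one column for 1 hour and another for 12, pairing each with a vehicle column of equal age. Flush, restore substrate, and divide each final rate by its partner's. Substantial, unchanged recovery supports reversibility over that period, while recovery sinking towards zero provisionally indicates slow inactivation. Twelve hours is only a starting point, so extend exposure if recovery is still dropping.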